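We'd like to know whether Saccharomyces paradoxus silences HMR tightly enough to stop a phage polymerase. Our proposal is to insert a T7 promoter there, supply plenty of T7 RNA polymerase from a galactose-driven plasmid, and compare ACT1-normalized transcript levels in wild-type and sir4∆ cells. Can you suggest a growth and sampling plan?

A quick measurement from cultures kept in galactose could wrongly suggest feeble silencing. In S. cerevisiae, those show about 2.5-fold repression, versus about 200-fold two hours after induction. The cause is unknown, and your species needs its own check.

Pre-grow in 2% raffinose, add galactose to 2%, and sample at two hours, confirming a strong mutant signal. Divide the normalized sir4∆ level by the wild-type level. Compare this with continuous galactose cultures of both strains at equal density. Unless the ratios agree, use timed induction and state the time.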